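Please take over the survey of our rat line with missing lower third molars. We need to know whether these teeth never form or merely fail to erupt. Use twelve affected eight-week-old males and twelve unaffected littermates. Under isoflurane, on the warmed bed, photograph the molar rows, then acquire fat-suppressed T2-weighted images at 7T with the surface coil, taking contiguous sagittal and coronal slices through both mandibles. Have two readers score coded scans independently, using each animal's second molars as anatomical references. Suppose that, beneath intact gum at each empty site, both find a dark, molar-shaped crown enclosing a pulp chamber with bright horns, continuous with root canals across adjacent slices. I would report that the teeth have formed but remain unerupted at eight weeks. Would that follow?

On T2-weighted images, brightness comes mainly from mobile water. Enamel and dentine appear dark because they contain little of it and their signal decays very quickly. The mineralised crown is therefore inferred from a signal void, and the question is whether a jaw that never formed the tooth could produce the same picture.

Darkness alone would be ambiguous, since compact bone, air and old blood products can all give voids. However, a site without a tooth should contain ordinary bone and marrow, or perhaps fibrous tissue. None of these would be expected to form a molar-shaped shell around a chamber with horns and root canals. Fatty marrow is suppressed by the sequence, and although red marrow, a cyst or the mandibular canal could remain bright, they lack that architecture. The continuously growing incisor runs beneath the molars and has its own bright pulp, but it is a single long, curved structure that is readily distinguished in two planes.

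Resolution deserves consideration because a rat third molar is only roughly one and a half to two millimetres across. Partial volume averaging could blur fine canals or hide a rudiment, which would weaken a negative finding. It is very unlikely to create coherent dental anatomy across adjacent slices at every empty site. The second molars also show how real teeth appear under the same conditions.

Timing and tooth loss are the remaining alternatives. Rat third molars normally erupt at roughly five weeks, and the littermates establish the expected state at eight. A tooth that erupted and was shed or broken would leave a healed socket or root fragments, whereas here a crown lies beneath intact gum. Later eruption remains possible, but the proposed wording allows for it.

The conclusion would follow with high confidence, and the risk of another structure imitating these teeth is small. Go ahead as planned and, given those findings, report that the teeth have formed but remain unerupted at eight weeks.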